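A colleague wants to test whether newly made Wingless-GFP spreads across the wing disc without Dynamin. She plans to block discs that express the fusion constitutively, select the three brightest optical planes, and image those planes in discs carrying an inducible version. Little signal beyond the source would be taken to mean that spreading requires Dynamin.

Three empty planes would not establish that. Under a Dynamin block, constitutive cholesterol-modified Hedgehog-GFP shows basal membrane buildup plus puncta, yet newly induced protein reaches receiving cells mainly as puncta, without visible basal buildup. Wingless need not follow suit, but if it does, she could mistake spreading for failure. She should start expression and the block together, include uninduced and unblocked controls, and compare several discs from each scheme at identical settings. I recommend scoring spread from full-depth stacks of the induced discs, taken about every 0.5 µm.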